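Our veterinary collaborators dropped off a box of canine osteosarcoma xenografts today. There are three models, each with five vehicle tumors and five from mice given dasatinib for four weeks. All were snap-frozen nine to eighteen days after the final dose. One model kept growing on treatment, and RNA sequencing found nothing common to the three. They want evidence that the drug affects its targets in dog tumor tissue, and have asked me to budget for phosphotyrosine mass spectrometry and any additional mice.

Profile the tumors in this box before dosing any more mice. That will be my advice, because after weeks of dasatinib, reduced phosphorylation can outlast plasma drug by one to three weeks. Judging by half-life would have me discard usable tissue. Neither continued growth nor the RNA result excludes a decrease.

1. Five tumors per arm is a reasonable number. I will confirm that freezing was immediate, since ischemia shifts phosphotyrosine, and record each tumor's size and days off drug.
2. I will label the peptides with isobaric tags and enrich with phosphotyrosine antibodies, followed by metal affinity. Loading corrections will come from channel medians in the immunoprecipitation supernatant. Centering on the phosphopeptides could cancel the broad drop I am looking for.
3. Baselines vary, so each site gets log2(treated intensity / mean vehicle intensity) within its own model. I will test across models, apply Benjamini–Hochberg correction and verify the direction in all three.
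4. I will look for Src family kinases falling alongside tensin, annexin, protein kinase C delta, CDCP1 and delta-catenin, then run kinase enrichment on the decreased phosphoproteins.
5. DDR1 and ephrin receptors should drop too, while tumors given an unrelated drug, if available, should show another pattern. I will also check whether size, protein abundance or immune content accounts for the change.

Finding suppression would not show that growth requires Src. To explore that, I would run kinase enrichment on sites more than 1.5-fold above the cohort mean in each model's vehicle tumors, treating the answer as a hypothesis.

Support for persistence is narrow and comes from breast cancer xenografts, so I must estimate its size and duration in this material myself. Retained drug, lasting adaptation and changed cell composition all remain possible. Telling continued inhibition from a lasting tissue change would take tumor drug measurements and timed collections.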